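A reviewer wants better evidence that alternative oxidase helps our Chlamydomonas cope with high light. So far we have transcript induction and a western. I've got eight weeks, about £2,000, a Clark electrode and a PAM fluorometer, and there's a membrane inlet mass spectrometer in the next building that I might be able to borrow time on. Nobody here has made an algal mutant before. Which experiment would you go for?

I'd order existing AOX1 insertion mutants from the CLiP collection at the Chlamydomonas Resource Center and test them in high light. That gives causal evidence without making a mutant. Check availability today, and get two independent alleles plus their parent strain, which should fit comfortably within budget.

- In weeks 1 to 3, work out the light treatment on your own strain while awaiting delivery.
- In week 4, confirm the insertions by PCR and protein loss by western. Check AOX capacity on the Clark electrode in darkness, using 1 mM KCN followed by 0.5 to 1 mM propyl gallate.
- In weeks 5 to 7, compare growth in minimal medium at about 50 and 800 µmol photons/m²/s, with four independent cultures. Follow Fv/Fm through two hours of high light and recovery, dark-adapting for 15 minutes. Match chlorophyll concentrations, because denser cultures shade themselves.

A defect in both alleles specifically in high light should answer the reviewer. Two alleles matter because these strains can carry extra mutations, and complementation would be tight in eight weeks.

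If suitable mutants aren't available, request published knockdown lines. Failing that, use SHAM and propyl gallate separately and soften the claim. I'd borrow the mass spectrometer only if the reviewer specifically wants respiration in the light, since flux alone doesn't show protection.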